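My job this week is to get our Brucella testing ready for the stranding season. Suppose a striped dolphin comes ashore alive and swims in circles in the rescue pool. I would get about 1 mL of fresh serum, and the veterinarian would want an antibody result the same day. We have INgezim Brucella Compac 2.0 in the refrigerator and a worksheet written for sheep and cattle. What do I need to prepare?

I need a positive result to mean something, and our worksheet will not give me that. On this kit, around one in four zoo dolphins judged brucellosis-free crosses the cut-off at 1:5, and around one in fifteen still does at 1:10. With a circling animal in front of us, we would all be ready to believe a false positive.

So the line to rewrite is the dilution. At 1:20 the zoo animals stop reacting, and striped dolphins with Brucella confirmed by culture go on reacting. If the unwanted signal comes from nonspecific or cross-reactive material obstructing the kit's antibody, then thinning that material out would account for the improvement. I can choose the dilution without settling that. I must also stop at 1:20, since 1:40 can turn an infected animal negative.

At the bench, I will note the condition of the serum and freeze a spare portion. I will mix 5 µL with 95 µL of diluent, making sure that this is the final dilution in the well. The controls, incubations and washes will follow the insert. Then I will read the plate at 450 nm and get percent inhibition from the optical densities as 100 × [1 − (sample OD / negative control OD)]. The threshold stays at 40%.

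What will I tell the veterinarian? A positive would support brucellosis as a diagnosis, alongside the clinical signs. A negative would mislead us if the infection were very recent, or if this dilution proved less sensitive than I hope. I will therefore describe the setting as tentative on the report, and ask for a later sample should a negative animal keep circling.

I am writing a separate dolphin worksheet today, with 1:20 and 40% at the top.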